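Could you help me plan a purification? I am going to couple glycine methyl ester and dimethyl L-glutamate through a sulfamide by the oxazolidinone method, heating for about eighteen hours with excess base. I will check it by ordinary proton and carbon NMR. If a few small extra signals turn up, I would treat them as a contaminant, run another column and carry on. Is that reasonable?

Yes, go ahead. Extra signals call for an epimer check when the sulfamide has two stereocentres, as in the aspartate–glutamate and glutamate–glutamate compounds, which this route can give as diastereomer mixtures. Glycine has no stereocentre, so your product has just one. Inverting it would give the enantiomer, whose ordinary NMR spectrum is identical. Your extra signals therefore cannot be an epimer.

Here is the plan I would follow.

1. Run the coupling as intended and keep a crude spectrum.
2. Compare any extra lines with those of the solvents, the starting esters, the oxazolidinone intermediate and the released oxazolidinone.
3. Repeat the column and see whether those lines diminish relative to the product.
4. If they persist in the same proportion, record a spectrum at higher temperature. Signals that broaden or merge reversibly suggest rotamers.

If you need an enantiomeric purity, measure that separately by chiral HPLC. A diastereomer reference has no role here, and these signals give no reason to change the synthesis. Keep the oxazolidinone method and purify as usual.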